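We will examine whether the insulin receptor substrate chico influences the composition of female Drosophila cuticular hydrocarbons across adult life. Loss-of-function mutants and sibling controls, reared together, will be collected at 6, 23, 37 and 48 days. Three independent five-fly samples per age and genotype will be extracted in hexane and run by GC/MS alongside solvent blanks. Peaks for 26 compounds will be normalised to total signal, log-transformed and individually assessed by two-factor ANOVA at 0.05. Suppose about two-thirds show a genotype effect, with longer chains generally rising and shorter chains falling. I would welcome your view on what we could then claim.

I first ask what hexane extraction assumes. It was established on ordinary adult insects and relies on surface hydrocarbons dissolving readily while internal lipids mostly stay behind. Females lacking chico are small, relatively fatty and have underdeveloped ovaries, but they still have an intact waxy cuticle. Smaller flies yield less material, which normalisation handles, and five flies should provide ample signal for the main peaks. Stored triglycerides would not be mistaken for identified hydrocarbons. Internal hydrocarbons would have to contribute heavily and differently between genotypes to create this pattern, which seems unlikely with a brief wash.

Next I consider the normalisation. Shares must sum to one, so a large fall in an abundant short-chain compound raises the others' shares automatically. That limits claims about amounts, but the question concerns composition, and an ordered trend with chain length is a real compositional change.

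Could testing 26 compounds produce it? With no true effects, I would expect about one or two positives, against roughly 17 here. Correlated peaks make these less than 17 independent findings, and borderline compounds may not survive correction, but chance is a poor explanation for the overall pattern.

I would claim that loss of chico alters female cuticular hydrocarbon composition, shifting it towards relatively longer chains, averaged across the ages sampled. Saying that it changes how the profile ages would require genotype-by-age interactions. The data would not establish greater absolute production of long chains, or whether chico acts directly in the hydrocarbon-producing cells or through growth and ovarian state.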